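A little Triton X-100, just 0.05%, can make two different lactococcal strains burst at the same rate, possibly by disrupting the membrane on which their difference depends. Plain buffer at 30 °C barely lyses either. It takes warmer buffer, without detergent, to tell them apart.

I also read about colon nerves. Blocking the messenger substance P does nothing detectable during a quick inflation of the gut, but cuts firing during a long, forceful one, which probably releases more of it. Both standard assays lack the circumstances in which the thing of interest counts.

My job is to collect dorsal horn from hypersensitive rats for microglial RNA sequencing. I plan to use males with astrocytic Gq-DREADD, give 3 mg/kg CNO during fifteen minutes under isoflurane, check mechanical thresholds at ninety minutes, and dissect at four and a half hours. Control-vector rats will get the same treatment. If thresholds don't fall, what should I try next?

Before reaching for more drug, I should ask what my convenient setup removes. Where a response needs a partner signal, taking the partner away makes a working stimulus look feeble. My unconscious rat matches the tepid buffer and the quick inflation, with sensation from the limbs as the missing demand. I could blame a good vector, or sequence cords that never became sensitized.

The match stops short in one respect: these astrocytes still act. Nociceptive synapses appear to weaken when activation begins without touch and movement, and to strengthen when such input accompanies it. That input probably explains why anesthetized dosing loses the hypersensitivity, however alert the rat is later.

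So I'll keep the dose and change those first minutes. Fresh, habituated rats will be injected intraperitoneally while awake and released straight away, with identical handling and fifteen minutes of recorded activity. I'll verify receptor expression, and require a threshold drop relative to control-vector rats before sequencing that cohort.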